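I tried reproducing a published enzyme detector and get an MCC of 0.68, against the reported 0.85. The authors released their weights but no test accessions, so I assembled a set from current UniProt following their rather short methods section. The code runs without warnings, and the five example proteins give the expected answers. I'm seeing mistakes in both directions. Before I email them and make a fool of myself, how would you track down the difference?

The likeliest difference is your test set. Five correct examples suggest that the weights and basic pipeline are fine, whereas a short methods section can omit filters that easily account for a gap this size.

Start by reading the UniProt entries for about 25 confident errors in each direction. If the false positives look like enzymes lacking EC numbers, or the false negatives like noncatalytic subunits, your labeling rules probably differ. Try reviewed entries only, without fragments, with complete EC numbers for positives and no catalytic GO terms for negatives.

Next, match their class ratio, since MCC depends on prevalence, then their taxa, length limits and redundancy filtering, changing one thing at a time. If your sensitivity and specificity match theirs, class balance is the explanation. Also split your results by entry date. If older proteins score near 0.85, rebuild from the archived release they probably used. Their test proteins may simply have been closer to their training data, which you can explore by plotting your performance against identity to the training set, if available.

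Check errors against length too, because five examples could miss a truncation or padding problem.

If a day or two doesn't close the gap, email them. Asking for test accessions, labels, the UniProt release and the decision threshold is entirely normal.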